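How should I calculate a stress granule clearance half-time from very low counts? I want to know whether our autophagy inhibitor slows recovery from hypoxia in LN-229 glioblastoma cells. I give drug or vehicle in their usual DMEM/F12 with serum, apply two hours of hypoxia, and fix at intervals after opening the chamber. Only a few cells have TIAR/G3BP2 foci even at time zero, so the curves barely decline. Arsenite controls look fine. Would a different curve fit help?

Repeat the induction in pyruvate-free medium before fitting anything. Your DMEM/F12 supplies around 0.5 mM sodium pyruvate, which can stop hypoxia from producing granules. With so little to clear, flat curves cannot tell you that recovery is unaffected. Arsenite validates your antibodies, but says nothing about whether this medium allows a hypoxic response.

One hour ahead, rinse and change to high-glucose DMEM with glutamine, 10% serum and no pyruvate, adding inhibitor or vehicle at that point. Do likewise for normoxic wells. Take off half the liquid just before gassing, flush for ten minutes to below 1% oxygen, and reflush midway through the two hours. Fix time zero immediately, then sample over two hours of recovery. Space the early points closely, because granules normally disappear in 15–30 minutes. Estimate when each arm falls to half its starting percentage of positive cells.

This effect has not been widely tested, so first compare your old medium, the new one, and the new one plus 1 mM pyruvate, with and without hypoxia.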